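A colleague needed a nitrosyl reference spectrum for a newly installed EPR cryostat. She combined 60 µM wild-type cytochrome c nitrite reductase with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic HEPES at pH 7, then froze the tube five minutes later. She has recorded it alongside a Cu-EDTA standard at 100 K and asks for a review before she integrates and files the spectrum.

Her preparation is sound, and she can go on to the integration.

A short incubation with two equivalents of reductant would deserve criticism if the protein formed its nitrosyl slowly and kept shedding NO, as some active-site variants do. Turnover then uses up the electrons, and much of the possible signal never appears. Such proteins call for roughly 30 equivalents of an NO donor after reduction, followed by another hour under a cap, so that free NO reverses the loss.

Her tube, however, contains the wild type. It forms a stable nitrosyl within seconds, so five minutes was ample and there is no appreciable leak to oppose. Neither a donor nor a longer wait is needed.

She should confirm that both spectra were recorded without saturation, subtract the baselines and integrate each twice. With matched tubes and settings, the spin concentration is approximately the copper concentration multiplied by the ratio of sample area to standard area. The other hemes relax too quickly at 100 K to contribute. She can then file the spectrum with its count.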